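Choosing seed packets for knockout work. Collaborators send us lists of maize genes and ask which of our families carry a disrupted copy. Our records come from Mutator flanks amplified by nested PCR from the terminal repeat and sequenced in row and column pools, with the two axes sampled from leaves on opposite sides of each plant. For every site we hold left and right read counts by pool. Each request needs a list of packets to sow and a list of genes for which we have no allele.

Selecting only abundant, two-ended sites discards usable alleles, because junctions amplify very unequally.

1. Sum both ends at each site and accept one-ended sites, since a real junction can go undetected.
2. Normalize for pool depth and set a low floor from unrelated pools, since other insertions' counts are no guide.
3. Choose packets where exactly one row and one column exceed that floor. Each insertion amplifies reproducibly, and detection in opposite leaves argues against somatic origin.
4. Genotype candidates shared by several rows and columns before declaring a gene uncovered.
5. Test seedlings, because inheritance is so far only implied.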